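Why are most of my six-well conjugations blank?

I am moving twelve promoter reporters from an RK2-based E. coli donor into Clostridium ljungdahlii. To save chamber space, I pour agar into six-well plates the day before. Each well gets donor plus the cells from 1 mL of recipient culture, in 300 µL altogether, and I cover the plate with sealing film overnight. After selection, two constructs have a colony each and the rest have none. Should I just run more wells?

Best answer: Dry the agar for days and use far more cells in less liquid. Transfer needs sustained contact, which dry agar probably provides by absorbing the liquid between cells. Your sealed wells stay wet. Even good matings convert only a few recipients per million, and you are using about a fortieth of the usual amount.

Leave rich, antibiotic-free 1.5% agar unsealed and inverted at 37 °C for one to two days, then make it anaerobic. For each construct, harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. Wash the donor in anaerobic medium and combine the pellets in about 100 µL total. Spread this and incubate anaerobically at 37 °C for 12–20 hours, without film, so that it dries completely. Then scrape up the cells and embed them in selective medium with low-melting agarose.

The evidence for drying is limited, and wells may behave differently from dishes. Split one mixture between both formats, and use dishes if the wells stay wet or yield less.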